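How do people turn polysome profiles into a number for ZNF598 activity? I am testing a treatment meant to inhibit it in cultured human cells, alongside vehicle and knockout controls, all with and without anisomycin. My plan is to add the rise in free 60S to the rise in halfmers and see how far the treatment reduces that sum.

Anisomycin produces halfmers even in cells lacking ZNF598, so your sum could make complete inhibition look partial. What the knockout suppresses is the movement of polysomes into 60S and 80S alike. Score those three, and list halfmers apart.

For each, subtract its unstressed share of total ribosomal absorbance from its share after anisomycin to get Δ. Inhibition is 100 × (Δvehicle − Δtreatment)/(Δvehicle − Δknockout). Average only readouts whose control gap clearly exceeds replicate scatter. This combined score still needs validation, so check that the three agree in your cells.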